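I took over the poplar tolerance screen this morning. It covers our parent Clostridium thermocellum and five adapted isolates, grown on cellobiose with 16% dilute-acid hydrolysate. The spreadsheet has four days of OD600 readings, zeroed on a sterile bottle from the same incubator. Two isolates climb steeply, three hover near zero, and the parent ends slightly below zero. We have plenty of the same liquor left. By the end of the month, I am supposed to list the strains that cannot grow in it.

If I simply listed the four that failed to climb, I could discard strains that grew. C. thermocellum, adapted or not, can lighten poplar hydrolysate enough to give negative readings, and a sterile bottle cannot reproduce that. Each trace shows turbidity gained minus color lost. I trust the steep rises, but the rest are unresolved, and the parent's dip need not mean lysis.

I will repeat the screen in replicate, with hydrolysate-free bottles to check the inocula. At inoculation and every later sampling, I will read each mixed sample against water, centrifuge it, and promptly read its clear supernatant at the same dilution and path length. Cell OD is the first reading minus the second. Every bottle needs its own subtraction, since strains may fade the liquor differently. Sterile medium gets the same treatment to reveal precipitates.

I will score growth when cell OD rises beyond replicate noise. Evidence for the fading is limited, and this correction is untested on our material, so I will check flat cultures by cell counts. Any negative verdict will state how long I watched.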